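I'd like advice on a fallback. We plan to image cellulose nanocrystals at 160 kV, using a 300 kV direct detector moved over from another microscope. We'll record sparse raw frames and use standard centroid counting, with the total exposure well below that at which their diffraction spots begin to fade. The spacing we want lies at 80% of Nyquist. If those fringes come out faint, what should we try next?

Beam damage is the usual suspect with cellulose, but your exposure stays below the point where order is lost.

Consider instead that you infer where something arrived from the mean position of everything it left behind. If it leaves a faint trail after arrival, the mean lies some way along the trail. Even a small error matters when the pattern sought is only a few pixels across.

Your fringes repeat every two and a half pixels, and electrons slower than a sensor was designed for tend to leave more large clusters, probably through backscattering. Misplacing these would lower fringe contrast and make good crystals look poor. With a different camera and an intermediate voltage, I can only suspect this, but testing it takes no more microscope time.

What is known comes from one detector model at 120 kV. For clusters of at least five pixels, the brightest pixel clearly outperforms the centre of mass, and an even spread over the cluster outperforms both.

I would therefore recount first. Threshold the gain-corrected frames, group touching pixels, and sort the clusters by size. With equal counts and the same drift correction, see whether fringe signal-to-noise falls sharply at some size, probably near five pixels. Try all three rules on the clusters from that size up, judging the lattice peak against its neighbouring noise, because spreading changes both. If the ranking holds, give each pixel of a large N-pixel cluster 1/N, and leave the smaller clusters at their centroids.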